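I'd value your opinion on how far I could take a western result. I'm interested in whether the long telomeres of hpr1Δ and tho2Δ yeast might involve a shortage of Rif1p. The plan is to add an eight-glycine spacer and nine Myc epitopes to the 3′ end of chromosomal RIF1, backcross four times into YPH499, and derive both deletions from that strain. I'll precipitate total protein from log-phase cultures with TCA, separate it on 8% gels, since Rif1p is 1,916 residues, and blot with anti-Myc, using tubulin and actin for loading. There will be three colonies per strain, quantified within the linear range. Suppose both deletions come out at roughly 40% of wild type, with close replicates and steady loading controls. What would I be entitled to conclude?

Following Rif1p from gene to band, I would first consider the tag. THO mutants express long or repetitive genes poorly and recombine repeats more often, so the Myc array could lower expression or lose epitopes. However, it adds only a few hundred bases to a coding sequence of about 5.7 kb, making RIF1 itself the likelier sensitive part. Epitope loss would have to be similar across colonies of both mutants, which is unlikely and easily checked by PCR.

Next, a protein this large can be left in the TCA pellet or the gel while actin and tubulin are recovered well. But losses shared by all strains cancel. You would need more than twofold poorer recovery specifically in both mutants, and there is little reason to expect that with rapid denaturation and parallel processing.

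You could conclude that both deletions reduce steady-state tagged Rif1p to roughly 40% of wild type relative to your loading controls, which reasonably supports a Rif1p shortage. The blot would not establish why it falls, whether less is bound at telomeres, or whether that causes the lengthening. For causation, restore Rif1p to about wild-type levels in the mutants and see whether telomeres shorten over successive passages.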